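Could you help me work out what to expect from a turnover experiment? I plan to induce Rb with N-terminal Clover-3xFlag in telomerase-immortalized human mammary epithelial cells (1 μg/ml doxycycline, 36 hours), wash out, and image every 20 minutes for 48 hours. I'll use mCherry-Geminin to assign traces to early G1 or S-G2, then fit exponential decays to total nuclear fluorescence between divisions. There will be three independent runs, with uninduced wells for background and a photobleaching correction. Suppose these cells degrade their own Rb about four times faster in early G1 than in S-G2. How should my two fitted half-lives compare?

I'll start at the source, because washing out doxycycline doesn't stop synthesis at once. Existing mRNA is still translated and newly made Clover still matures, so the first several hours of a trace may be flat or even rising. Fitting those hours would lengthen both half-lives and could distort their ratio. To erase a fourfold difference, though, synthesis would have to replace about three quarters of the G1 loss while doing little in S-G2. That is implausible over a 48-hour movie in which both phases are sampled throughout.

Next I ask whether the fusion is degraded like native Rb. An N-terminal tag could mask a terminal degradation signal, and overexpression could saturate the machinery or prolong G1. But Rb's cell-cycle regulation runs mainly through phosphorylation and binding sites that the fusion retains, and its level falls during the chase. I see no particular reason to expect the regulation to be lost. Clover could also survive as a fluorescent fragment, but the proteasome usually consumes such fusions, and free Clover would spread into the cytoplasm. It would take a sizeable nuclear remnant to hide the G1 decay.

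Finally, I follow the signal into the fit. Total nuclear fluorescence is unaffected by growth dilution, fitting between divisions avoids the halving at mitosis, and bleaching is corrected. Rb stays largely nuclear in both phases. Geminin-negative cells do include late G1, when Rb may already be stabilizing, so including those frames would narrow the gap somewhat.

I expect your early G1 half-life to be roughly a quarter of the S-G2 value, for example 6 hours against 24, purely as an illustration. I would begin fitting once synthesis has subsided, roughly 12 hours after washout, and end the G1 windows well before Geminin rises. The S-G2 value will be less precise because each trace covers only a shallow decline.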